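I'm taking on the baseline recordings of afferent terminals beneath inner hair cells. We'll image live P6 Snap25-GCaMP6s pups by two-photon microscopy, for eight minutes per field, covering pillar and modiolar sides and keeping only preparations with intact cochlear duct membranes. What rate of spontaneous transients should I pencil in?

Surgical rupture exaggerating the calcium waves is everyone's first fear, but we exclude torn preparations. I am, though, counting events in tiny structures, and when those hold too little reporter, noise conceals the small ones. That is probably why neonatal AAV9-syn-jGCaMP8f shows about tenfold fewer transients in these terminals.

That shortfall would need the weak labelling that seems to follow a recent injection. My pups inherit their indicator, and theirs is one of the lines against which the virus falls short. I have no viral deficit to allow for.

I'll pencil in one or two pooled transients per minute per hair cell, with wide scatter, from about four visible terminals each, and run the recordings as planned.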